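A microbiologist screening with luminous bacteria would naturally assume that a glowing well contains no antibiotic. But when those bacteria are added in agar, a ring of them can survive at the edge, probably beyond the reach of a poorly diffusing drug. Adding them in broth misses fewer producers. So the stuff in which a target sits can decide how vulnerable it appears.

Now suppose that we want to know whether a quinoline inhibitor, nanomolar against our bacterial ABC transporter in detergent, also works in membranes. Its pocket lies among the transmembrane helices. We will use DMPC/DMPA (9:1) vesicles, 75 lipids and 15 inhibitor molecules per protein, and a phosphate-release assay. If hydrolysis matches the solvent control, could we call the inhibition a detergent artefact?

Notice that we have moved the target into a new matrix and trusted the drug to follow. For agar, read bilayer, and for light, read phosphate. We would be declaring the protein insensitive in all membranes when the drug may merely have trouble entering this one.

And near-control activity is just what you should expect. In DMPC/DMPA this inhibitor can take roughly a 300-fold excess, while in native-like POPE/POPG tenfold will do. Penetration may be the reason, though that is unproven. Simply adding more won't settle our question, because 300 drug molecules among 75 lipids might wreck the bilayer. Make a matching batch in POPE/POPG (4:1), titrate both from equimolar to at least 300-fold, and look for low-dose inhibition in the native-like membrane.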